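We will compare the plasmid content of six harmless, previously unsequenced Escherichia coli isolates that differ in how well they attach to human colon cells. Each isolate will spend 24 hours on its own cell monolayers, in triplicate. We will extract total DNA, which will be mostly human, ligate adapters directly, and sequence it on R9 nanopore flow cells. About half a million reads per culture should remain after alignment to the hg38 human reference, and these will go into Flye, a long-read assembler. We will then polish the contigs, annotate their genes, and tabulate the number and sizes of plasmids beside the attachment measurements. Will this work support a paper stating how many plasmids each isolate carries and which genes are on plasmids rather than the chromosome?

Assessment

Alignment to hg38 will remove most human reads, but the remainder need not be bacterial. The reference represents satellite arrays and some other repeats incompletely, the cell line has its own variants, and noisy reads sometimes fail to map. If the DNA is 95% human and 1% of that escapes, about one retained read in six is human.

Those survivors will be concentrated in repeats, so they can reach enough depth to assemble. Flye can collapse a tandem repeat into a circular contig of plasmid size, separate from the bacterial chromosome. With no reference for these isolates, such a circle could pass as a cryptic plasmid carrying hypothetical genes. Triplicates would reproduce it, because every monolayer supplies the same repeats.

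The library can also cause the opposite error. Adapters ligate only to free ends, and small supercoiled plasmids often survive extraction unbroken while chromosomes shear. High copy number compensates only partly, so real plasmids could be missed in every replicate.

Depth is a lesser concern. Even if only half the retained reads are bacterial and average 3 kb, they cover a 5 Mb genome 150 times, usually enough to separate large plasmids from the chromosome. R9 homopolymer errors will leave some false frameshifts after polishing, but these rarely change a gene's identity or the molecule to which it is assigned.

As planned, the work would not securely support the paper. False plasmids of human origin are a substantial risk, and missing small ones is a moderate one. Since plasmid content does not need to be measured on colon cells, sequence each isolate from pure culture with a transposase-based library, which opens intact circles, and take the counts and gene locations from those assemblies. Before counting a circle, check for reads spanning its junction and for either a plasmid replication region or a matching band in a plasmid preparation. That inventory can then be set beside the attachment measurements.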